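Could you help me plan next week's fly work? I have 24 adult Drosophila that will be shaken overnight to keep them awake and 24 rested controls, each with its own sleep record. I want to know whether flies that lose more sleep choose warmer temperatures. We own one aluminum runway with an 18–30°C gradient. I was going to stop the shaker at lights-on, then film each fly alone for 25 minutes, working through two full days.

That schedule could make a real effect look absent. The warm shift after sleep loss is only about 1–2°C, and two hours of recovery sleep can erase it, so most of your flies would recover while queuing. Preference also rises through the light period, making late flies read warmer.

Cut each trial to three minutes. Long trials come from group assays, whereas a lone fly settles quickly enough that waiting 10–20 minutes gives much the same answer. Release one fly, leave it undisturbed, and take one temperature reading where it sits at three minutes. Then retrieve it and recheck the gradient. You need no video.

With two minutes of handling, a two-hour window holds 120 ÷ 5 = 24 flies. Run twelve deprived flies and twelve controls, alternating, in the same mid-afternoon window on each of two days. Stagger deprivation so that every treated fly has the same short recovery time.

Evidence for this timing is limited, so first compare 3, 10 and 20 minutes with about a dozen spare flies each.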